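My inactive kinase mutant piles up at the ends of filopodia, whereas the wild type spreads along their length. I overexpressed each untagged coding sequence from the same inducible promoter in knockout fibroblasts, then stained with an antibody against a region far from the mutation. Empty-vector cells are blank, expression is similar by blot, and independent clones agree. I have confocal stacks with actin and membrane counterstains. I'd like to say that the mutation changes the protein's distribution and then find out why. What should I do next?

Your reading is reasonable, and you can go straight to quantifying it. Accumulation seen only in an overproduced mutant needs an extra check when the protein is a fluorescent fusion, because a weakly self-associating tag might retain it where it is concentrated. In that case you would repeat the comparison with an unrelated monomeric tag. Your proteins are untagged and detected by an antibody that leaves knockout cells blank, so there is no tag to interact with the mutation.

1. Select filopodia in the actin channel with the genotype hidden, so that bright ends do not guide your choice. Use unsaturated images taken at identical settings.
2. Trace each from base to tip and measure mean kinase intensity in a tip region of fixed size, the shaft and nearby background. Calculate (tip − background)/(shaft − background), which is near one for an even distribution.
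3. Make the same measurement in the membrane channel, and record filopodial length. A swollen end can look bright simply because it holds more material.
4. Average within each cell and then within each clone. Judge the difference between genotypes against the variation between clones.
5. Stain for a transport marker such as myosin X. It normally sits at filopodial tips, so ask whether its enrichment changes between genotypes. A change would suggest a broader effect on transport, while an unchanged pattern would favor an effect specific to the kinase.
6. Begin separating delivery, retention and retrieval by fixing cells at intervals after induction and after inducer withdrawal. Follow total protein by blot alongside, since synthesis and degradation also affect tip signal.

If the enrichment exceeds clone variation and is not explained by shape, report that the mutation causes tip accumulation at this expression level, and build your mechanistic work on that.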